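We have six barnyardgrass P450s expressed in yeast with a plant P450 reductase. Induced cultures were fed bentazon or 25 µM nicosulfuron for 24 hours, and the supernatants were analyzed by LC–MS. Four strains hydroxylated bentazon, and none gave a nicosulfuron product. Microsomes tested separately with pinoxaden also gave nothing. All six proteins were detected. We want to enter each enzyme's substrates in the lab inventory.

1. Leave the negatives unassigned. Intact cells can miss nicosulfuron oxidation, probably through poor uptake, while microsomes can miss pinoxaden or clodinafop oxidation. Neither expression nor bentazon turnover excludes these failures.
2. Give each assay a positive control on the same herbicide, such as maize CYP81A9 for nicosulfuron, to show that the format detects that reaction.
3. Retest nicosulfuron in microsomes, which need no uptake. Use 250 µg protein and 200 µM herbicide in 100 µL of 50 mM Tris-HCl, pH 7.5. Add NADPH to 1 mM and incubate at 28 °C for 20 minutes, or up to 120 for weak activity.
4. Stop with one volume of acetonitrile:hydrochloric acid (99:1), centrifuge, and analyze promptly, because acid hydrolyzes sulfonylureas. Require m/z 427 above empty-vector and no-NADPH backgrounds, confirmed by accurate mass and fragmentation.
5. Feed pinoxaden to induced cultures for 24 hours alongside empty-vector yeast, then compare supernatants by LC–MS. Any negative on a substrate not validated in microsomes needs this check before you enter "inactive," because cells may reveal small amounts of product.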